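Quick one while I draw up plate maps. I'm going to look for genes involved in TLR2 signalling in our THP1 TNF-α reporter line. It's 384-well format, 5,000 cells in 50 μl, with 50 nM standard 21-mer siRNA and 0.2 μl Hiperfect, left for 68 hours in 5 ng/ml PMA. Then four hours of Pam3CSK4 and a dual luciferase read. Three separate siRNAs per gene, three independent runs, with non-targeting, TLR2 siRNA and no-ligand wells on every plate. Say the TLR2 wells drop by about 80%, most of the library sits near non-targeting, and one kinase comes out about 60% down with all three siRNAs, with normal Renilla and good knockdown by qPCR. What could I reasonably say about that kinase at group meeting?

Your controls cover most of what I'd want to see. The 80% drop with TLR2 siRNA shows that delivery works and that the signal depends on the receptor, and the quiet library argues against general transfection damage. Three separate sequences agreeing makes a seed-based off-target effect unlikely, while normal Renilla argues against cell loss or a general failure of expression.

Macrophages can sense siRNA and make interferon, so I did consider that. To explain your hit, though, it would have to cut the response by 60% with all three kinase siRNAs while sparing the non-targeting control and most of the library, all delivered with the same lipid at the same dose. Standard 21-mers are generally weak triggers, any shared response is already in your baseline, and a sequence-dependent one is unlikely to turn up three times for one gene. I wouldn't discount the hit for that reason.

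The other consideration is that knockdown overlaps with PMA differentiation, so the kinase could affect how responsive the cells become, for example through TLR2 expression. That would still be a real effect of the gene, but it limits how precisely you can place it in the pathway.

You can reasonably say that the kinase is a well-supported candidate positive regulator, needed for full Pam3CSK4-induced TNF-α reporter activity in PMA-differentiated THP1 cells, with three independent siRNAs reducing the response by about 60% and knockdown confirmed. You haven't yet shown that it is specific to TLR2, acts directly in the cascade or needs its catalytic activity. I'd propose measuring endogenous TNF-α and surface TLR2, comparing another stimulus such as LPS, and then rescuing with siRNA-resistant wild-type and kinase-dead versions.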